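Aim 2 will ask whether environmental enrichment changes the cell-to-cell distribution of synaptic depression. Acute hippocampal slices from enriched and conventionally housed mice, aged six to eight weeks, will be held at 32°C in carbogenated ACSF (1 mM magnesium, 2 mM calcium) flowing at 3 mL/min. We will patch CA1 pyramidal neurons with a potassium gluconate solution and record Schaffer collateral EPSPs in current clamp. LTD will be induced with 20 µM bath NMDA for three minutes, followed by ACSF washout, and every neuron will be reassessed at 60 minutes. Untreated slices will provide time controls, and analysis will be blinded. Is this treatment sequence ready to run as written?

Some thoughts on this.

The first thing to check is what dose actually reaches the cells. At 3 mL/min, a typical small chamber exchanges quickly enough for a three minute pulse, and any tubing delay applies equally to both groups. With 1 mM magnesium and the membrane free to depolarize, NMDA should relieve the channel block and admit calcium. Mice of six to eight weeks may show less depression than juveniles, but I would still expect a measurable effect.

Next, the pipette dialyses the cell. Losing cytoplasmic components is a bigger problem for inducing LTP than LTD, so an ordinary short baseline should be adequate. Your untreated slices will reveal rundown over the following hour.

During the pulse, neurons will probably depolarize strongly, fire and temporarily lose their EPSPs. Whether every one of them recovers matters greatly, because your endpoint is a distribution. NMDA will leave the tissue more slowly than it leaves the chamber, and depolarization keeps the magnesium block relieved, so receptor current could outlast the pulse.

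The dose alone would not let me predict the outcome. What limited experimental evidence from young adult slices indicates is that some neurons depolarize irreversibly when this treatment is followed only by washout.

Those cells would have no usable value at 60 minutes. Dropping them could trim the most responsive tail, and if enrichment changes vulnerability, you could mistake a difference in survival for a difference in plasticity. Blinding and untreated slices would not correct that.

The sequence therefore needs an active stop. Apply 20 µM NMDA for three minutes, switch straight to 100 µM APV for five minutes, and then wash with ACSF. The practical recipe also raises magnesium to 1.3 mM and adds 1 mM ascorbate throughout, although their separate benefits are untested. LTD survives this chase provided APV arrives only as NMDA delivery ends.

Give the time controls the APV step alone, and count cells that fail to repolarize in a small pilot from both housing groups. Once recovery is reliable, Aim 2 can proceed with the revised sequence.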